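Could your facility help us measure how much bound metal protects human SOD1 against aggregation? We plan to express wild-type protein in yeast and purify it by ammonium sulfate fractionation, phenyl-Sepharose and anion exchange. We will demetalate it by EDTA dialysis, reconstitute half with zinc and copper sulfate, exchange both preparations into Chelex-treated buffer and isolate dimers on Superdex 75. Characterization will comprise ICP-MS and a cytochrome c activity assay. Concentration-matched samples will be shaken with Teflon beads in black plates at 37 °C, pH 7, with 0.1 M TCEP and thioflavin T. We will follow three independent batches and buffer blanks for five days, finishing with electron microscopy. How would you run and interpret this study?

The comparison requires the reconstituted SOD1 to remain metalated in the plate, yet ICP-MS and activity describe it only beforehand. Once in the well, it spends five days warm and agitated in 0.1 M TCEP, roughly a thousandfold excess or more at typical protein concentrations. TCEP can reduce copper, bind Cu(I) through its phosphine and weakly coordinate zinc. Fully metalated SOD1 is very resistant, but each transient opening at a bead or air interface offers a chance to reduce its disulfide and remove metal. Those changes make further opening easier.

Resisting that attack, however, is part of the protection being measured. A more basic question is whether the samples differ only in metal when they enter the plate. Only one has met copper sulfate. Free copper in aerated buffer catalyzes thiol oxidation, and human SOD1 has two free cysteines, including the exposed Cys111. Conversion to sulfinic or sulfonic acid would survive both gel filtration and TCEP. Because these residues do not form the metal sites, ICP-MS and activity could still look perfect. If the modified chains assemble poorly, a flat trace would exaggerate protection by metal.

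That risk justifies two additions. First, reserve some protein as purified from yeast, include it in the ICP-MS, and shake it alongside the others. Second, count free thiols in all three preparations under denaturing conditions, before adding TCEP. Credit the metals if reconstitution preserves thiols and both metalated samples behave consistently with their occupancy. Otherwise, compare as-isolated protein with apoprotein and report its actual metal content.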